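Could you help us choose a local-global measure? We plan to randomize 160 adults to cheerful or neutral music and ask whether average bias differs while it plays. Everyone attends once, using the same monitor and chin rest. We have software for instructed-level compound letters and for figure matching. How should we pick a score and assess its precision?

Most people would worry about apparent stimulus size, but your shared monitor and chin rest fix that.

More interesting is that all your repeats share one occasion, and repeats conceal dependence on anything held constant. Vesicle fusion signals can replicate nicely, for example, yet change when the two vesicle populations swap dyes. With instructed letters, temporary states probably explain why split-halves near 0.7 accompany retests of 0.3-0.4, while undirected matching can retest near 0.7 despite a poor, imprecise split-half.

That misleads when you treat someone's score as lasting. You are comparing randomized group means during the music. Whatever states people arrive in are allocated by chance and already counted in the between-person error, so reshuffled rankings next week cannot invalidate the comparison.

Use the customary letter task in one session. Score correct local-minus-global reaction time, report its split-half, and give the group difference with its ordinary confidence interval.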